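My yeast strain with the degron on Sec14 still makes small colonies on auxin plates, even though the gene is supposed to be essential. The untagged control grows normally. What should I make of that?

Most likely you have partial depletion. Sec14 is essential, but degrons rarely remove everything, and a little Sec14 can support slow growth. Provided the tagged strain grows well without auxin, the small colonies show that the degron is working.

Spot tenfold dilutions with and without auxin, and look at the pattern:

- If nearly every cell makes a small colony, residual protein is the likely cause. Confirm this with a blot over two hours of treatment. Try fresh plates with 1 mM IAA, added to cooled agar and kept dark, or 1 to 5 µM 5-Ph-IAA if you use TIR1(F74G). The next step is TIR1(F74G) on the moderate ADH1 promoter, if you don't already have that. It generally supplies enough receptor, and the very strong GPD promoter can leave more target behind.
- If only a few cells form colonies, and these regrow on auxin, you have selected escapers. They have usually lost TIR1 or degron function, but Sec14 also has well-known bypass suppressors, including loss of KES1, SAC1 or CDP-choline pathway genes such as CKI1. Restart from a fresh single colony.

For a tighter shutoff, combine the degron with a repressible promoter, or use sec14-1 at 37 °C. Your present strain may already be good enough for short experiments, though, so check for an invertase secretion defect in liquid culture before rebuilding it.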